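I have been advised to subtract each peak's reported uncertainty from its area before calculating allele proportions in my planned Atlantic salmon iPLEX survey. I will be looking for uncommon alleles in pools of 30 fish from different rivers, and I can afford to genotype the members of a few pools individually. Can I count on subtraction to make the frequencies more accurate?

No, a gain in accuracy has not been established. What subtraction is known to do, in Black Tiger shrimp, is markedly tighten homozygote clusters at some SNPs while barely moving heterozygotes. It could also erase a weak real peak, which is what an uncommon salmon allele would produce.

Use your genotyped pools to decide, making sure they include uncommon alleles. For fish and pools alike, take x = area_A − uncertainty_A and y = area_B − uncertainty_B. Drop weak assays, for example where x + y is less than 3, zero the remaining negatives, and calculate p = atan2(y, x)/(π/2) in radians. Make a parallel set from raw areas.

Within each set, assign frequencies of 0, 0.5 and 1 to each SNP's AA, AB and BB means, interpolating pools between them and clamping beyond them. Even tight homozygote clusters can lie far from the endpoints, which a heterozygote-only correction cannot repair.

Compare the estimates with the members' allele counts. Where subtraction improves separation without increasing errors, including missed rare alleles, use it for the survey. Everywhere else, use raw areas calibrated against the three means.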